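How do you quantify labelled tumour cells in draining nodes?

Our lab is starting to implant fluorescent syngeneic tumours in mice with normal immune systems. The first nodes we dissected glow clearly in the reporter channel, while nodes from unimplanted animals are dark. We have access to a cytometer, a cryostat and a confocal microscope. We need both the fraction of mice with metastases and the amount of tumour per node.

Most people would begin by counting reporter-positive, CD45-negative cells against an unimplanted control. Unfortunately, that definition includes follicular dendritic cells (FDCs), stromal cells that retain reporter from the tumour, apparently in immune complexes. They can supply much of a node's fluorescence without any cancer cell being present. Your dark controls cannot expose this, because those animals never received reporter. The result is false positives and group ratios dragged towards one.

Use sections, where you can see the anatomy. Take nodes when primaries reach the same size, and log tumour weight and elapsed days, so that faster growth is not read as greater spread. Fix, freeze and sample at least three well-spaced levels, or the full node when small deposits count.

The essential stain combines CD21/35, which marks FDCs, with IgD, which delineates follicles. View these alongside DAPI and native fluorescence, and omit all web-like reporter signal lying on CD21/35-bright networks. Label the next sections for CD169 and LYVE-1 to map sinus macrophages and lymphatics, and omit dots within macrophages as well.

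Score blind. A tumour cell must be intact, have a nucleus and reporter-filled cytoplasm, and carry none of these markers. Settle doubtful cells near follicles by confocal z-stack. Podoplanin cannot safely rule out stroma, as metastases may express it even if the starting line does not.

For incidence, apply a predefined cutoff to each mouse. For percentage burden, divide summed confirmed tumour area by summed node area and multiply by 100. Take a second look at positives with exclusively follicular signal, and give no weight to swelling or germinal centres.

This advice rests on tdTomato in a single mammary carcinoma model, and error rates and ideal spacing are unknown. Check your own system by tallying FDC-associated area separately and examining nodes that drain a labelled tumour which rarely spreads.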